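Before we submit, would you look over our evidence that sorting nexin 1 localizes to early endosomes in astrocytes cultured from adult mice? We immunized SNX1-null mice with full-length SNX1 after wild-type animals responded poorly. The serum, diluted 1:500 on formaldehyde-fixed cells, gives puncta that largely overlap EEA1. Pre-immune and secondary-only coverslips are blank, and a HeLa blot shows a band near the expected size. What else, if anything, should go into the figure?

The most important addition is a measurement of SNX1 and its relatives in those astrocytes. HeLa cells cannot supply that information. SNX2 is closely related and also endosomal, and your mice may have made antibodies that bind it even though it is a self protein. Such antibodies would pass both blank controls and give EEA1 overlap.

Abundance matters because SNX1 contributes approximately T/(T + rP) of the signal, where T is its amount, P is the amount of SNX2 and r is the serum's relative reactivity toward SNX2. With very little SNX1, modest cross-reaction could explain all your puncta.

First, blot astrocytes of the same age and culture conditions next to a mouse tissue rich in SNX1. Probe for SNX1, SNX2 and their other family members. Put purified standards on every membrane, beginning at about 2–8 ng against 25 µg of lysate, and adjust them to span your band intensities.

Second, establish what each band is in a tissue containing both proteins. SNX1 must disappear from the SNX1-null sample. A remaining band is SNX2 if it drops in SNX2 heterozygotes and is lost in SNX2 nulls.

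Third, stain wild-type, SNX1-null and SNX2-null astrocytes in one session with fixed imaging settings. Confirmed knockdowns will do if necessary. Puncta that vanish in matched SNX1 nulls settle the concern. Any that persist are not SNX1, and their loss when SNX2 is removed identifies them.

Fourth, if you find cross-reaction, try adsorbing the serum with purified SNX2 and repeat these tests. If SNX1 is undetectable, move to cells that express it, although a blank lane does not exclude traces.

This failure of tolerance is known from blots in another family, so only your controls can show whether it affects these images. Pending those, write that the antiserum labels early endosomes. Should SNX1 prove scarce and SNX2 both abundant and recognized, say that the puncta may well be SNX2 and drop the SNX1 localization claim.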